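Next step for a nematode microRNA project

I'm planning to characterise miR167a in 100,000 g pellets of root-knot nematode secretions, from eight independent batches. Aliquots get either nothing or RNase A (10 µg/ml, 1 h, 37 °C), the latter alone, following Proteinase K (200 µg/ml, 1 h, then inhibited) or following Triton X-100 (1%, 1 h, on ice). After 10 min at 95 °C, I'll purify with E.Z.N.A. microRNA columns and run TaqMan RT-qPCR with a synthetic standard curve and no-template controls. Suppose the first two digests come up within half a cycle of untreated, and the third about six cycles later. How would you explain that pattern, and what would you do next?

My first thought is that six cycles means roughly 98% of the signal has gone, and only when detergent is present. Could Triton itself cause that by spoiling extraction or inhibiting the enzymes? It would need to cut the yield about 64-fold. This nonionic detergent is compatible with chaotropic lysis, is largely removed by column washes, and is well tolerated in traces by RT-qPCR, so I find that very unlikely.

I also wonder whether leftover Proteinase K could destroy the RNase and fake protection. It has been inhibited, though, and a simple protein complex would not readily explain why mild detergent exposes the RNA.

I would therefore read the pattern as most of the pelleted miR167a being enclosed in membranes, consistent with extracellular vesicles. Next I would run a density gradient and check that the protected RNA floats with vesicles seen by electron microscopy, including a Triton-only aliquot and a spike-in at extraction as easy confirmation. Because miR167a is a known plant microRNA and protection says nothing about origin, I would also sequence it, compare it with the host and nematode genomes, and test a worm-free preparation from the same root material.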